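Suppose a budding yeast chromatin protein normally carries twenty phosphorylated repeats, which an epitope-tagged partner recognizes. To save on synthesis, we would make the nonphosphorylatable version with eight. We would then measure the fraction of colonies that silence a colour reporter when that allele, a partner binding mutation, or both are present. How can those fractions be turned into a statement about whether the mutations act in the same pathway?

Start with what generates a silenced colony. Let the phosphorylation block alone cause silencing with probability a, and the partner mutation alone with probability b, with negligible background.

Assume first that they act independently. A colony stays active with probability (1 − a)(1 − b), so the double silences a fraction a + b − ab. Assume instead that both disable one step. The weaker mutation then adds little, giving about max(a, b).

Both predictions concern two changes in an otherwise identical strain. Write the measured frequency as f(L, P, B), where L is repeat number and P and B are 1 when the phosphorylation and binding mutations are present. The question concerns f(20, 1, 1), but the plan measures f(8, 1, 1). Equating them assumes that length has no effect in the double mutant.

Showing that f(8, 0, 0) equals f(20, 0, 0) cannot justify that step, and neither can matching phosphorylation mutants, because neither comparison includes the partner mutation. The assumption fails for fission yeast Spt5-T1A with tagged Prf1-R227A. Those controls agree across lengths, yet the short double is strongly synergistic and the native double resembles the singles. For our protein, that is a reason to measure the missing term.

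1. Synthesize twenty substituted repeats and install them at the endogenous locus.

2. Assay all four native-length genotypes together. Add the tagged wild-type partner with each array allele, since the tag may mimic B.

3. Plate about 1,000 cells per genotype in each of three or four replicates. Compare the double with both predictions and report uncertainty. They differ by only min(a, b) × (1 − max(a, b)), so low frequencies may leave additivity unresolved.

4. If eight-repeat strains are also used, run them alongside, including f(8, 0, 1), to see whether shortening and the partner mutation suffice for any synergy.

5. Weigh binding evidence and a second phenotype. Epistasis supports one pathway, while synergy favours separate contributions without excluding partial-function alleles in one.

We assign the pathway from f(20, 1, 1) and its matched controls.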